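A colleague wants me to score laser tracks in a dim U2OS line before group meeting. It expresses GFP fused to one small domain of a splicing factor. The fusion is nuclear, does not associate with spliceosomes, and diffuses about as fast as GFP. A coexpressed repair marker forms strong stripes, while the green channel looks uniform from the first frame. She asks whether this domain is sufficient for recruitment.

A blank track in dim cells would worry me if splicing were keeping the tagged molecules occupied, leaving few to move. This fragment stays out of spliceosomes and diffuses freely, so it is already available, and inhibitors would have none of it to release.

I'll score it normally, dividing the track's background-subtracted fold change by that of the nucleus. The repair marker confirms damage. If the ratio stays at one, within the scatter of undamaged regions, I'll tell her that the domain alone is insufficient for detectable recruitment under these conditions.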